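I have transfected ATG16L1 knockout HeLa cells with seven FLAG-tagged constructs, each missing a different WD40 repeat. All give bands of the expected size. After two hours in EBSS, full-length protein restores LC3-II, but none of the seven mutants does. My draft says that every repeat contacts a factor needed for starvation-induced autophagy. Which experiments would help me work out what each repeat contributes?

Hold that claim, because your seven failures probably reflect one shared problem. The repeats fold together into a single ring, and taking out any one is expected to leave almost no LC3 lipidation. A panel in which everything fails cannot assign individual jobs.

The decisive addition is a construct lacking the entire WD40 domain. It is missing every repeat you deleted, so if it works better, none of those repeats is indispensable for canonical lipidation.

First, establish stable, expression-matched lines carrying that truncation, full-length protein and a representative repeat deletion. Run knockout and parental cells alongside, and require the full-length line to match the parental response.

Second, starve them for 0, 1, 3, 6 and 12 hours, with and without bafilomycin. Divide LC3-II by the loading control, then subtract the inhibitor-free value from its bafilomycin partner. Expect the repeat mutant to stay near knockout, since bafilomycin only preserves LC3-II that has been made. The truncation may respond several hours late, so your two-hour harvest could wrongly make it look dead too.

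Third, assess fed cells, because an eventual response does not establish normal housekeeping. Give azidohomoalanine for 18 hours, chase for two hours, and quantify what remains after another 12. More label means less degradation. Compare the untreated lines with each other, since scaling each to its own control erases basal differences.

Fourth, pull down FLAG before and after starvation and probe for FIP200, WIPI2 and ATG5. A repeat mutant can lose FIP200 despite retaining its binding site. If ATG5 still binds, suspect faulty recruitment.

If the smaller deletion proves worse, report probable interference from the remnant, leaving misfolding and steric obstruction as hypotheses. Support for this pattern is narrow, and findings on whole-domain removal vary between labs, so let your own comparison decide the wording.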